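A fit often shows its symptoms far from the assumption that caused them.

Tumour imaging software may insist that background light declines with wavelength. When leakage from the lamp makes it climb, the surplus lands in the residuals and the estimated dye signal. Allowing either slope gives that light somewhere to go.

A molecular model may have its single-atom energies set from the training mean. Its interaction terms then distort, and unsampled barriers can turn into dips, probably because the binding well is too shallow. Both troubles begin in a part that the fit could not change.

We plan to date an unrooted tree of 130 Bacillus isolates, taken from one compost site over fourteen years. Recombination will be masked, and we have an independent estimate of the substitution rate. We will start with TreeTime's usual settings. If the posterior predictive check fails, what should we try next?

Look first for what was decided ahead of the fit, since the free estimates inherit its mistakes.

| | Decided in advance | Symptom |
|---|---|---|
| Imaging | Slope direction | Poor residuals |
| Molecules | Atom energies | False dips |
| Phylogeny | Root | Durations at odds with substitutions |

Blaming the clock could cost us a valid model or some perfectly good isolates. The molecular case is repaired with independently calculated values, but we have no known root, so imaging offers the closer remedy.

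TreeTime's root-to-tip regression can misplace the root even when the clock is right, and supplying the true rate does not cure it. Refit with treedater, LSD or BactDating with root search enabled, compare placements, and repeat the check. If rooting was responsible, the fit should now pass. If it still fails, inspect extreme branches and consider rate variation or population structure.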